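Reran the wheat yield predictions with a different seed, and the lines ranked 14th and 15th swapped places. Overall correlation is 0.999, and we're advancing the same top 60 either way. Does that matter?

No, it doesn't matter. A different seed gives slightly different random draws, so two lines with nearly identical predictions can easily trade places. With a correlation of 0.999 and the same top 60, your decision is stable and there is no need for a longer run.

Keep the original results, record the seed and software version, and advance your 60. If you later need to choose between those two lines, treat them as tied for yield and decide on disease resistance, quality or what they add to your crosses.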